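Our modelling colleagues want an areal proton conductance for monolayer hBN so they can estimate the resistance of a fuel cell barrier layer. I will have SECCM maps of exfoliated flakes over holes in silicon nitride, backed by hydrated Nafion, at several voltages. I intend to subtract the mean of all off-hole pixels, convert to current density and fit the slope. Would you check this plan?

Change the subtraction first. Some wrinkles carry proton current from holes onto the supported region, so your off-hole mean would remove real signal, understating conductance and overstating the barrier's resistance.

Overlay a post-coating AFM image that includes adjacent holes, and trace the wrinkles. Report supported activity along those connected to any hole separately, and leave it out of the conductance. Check unconnected activity for leaks or damage. At each voltage, subtract a blank drawn solely from flat supported crystal away from wrinkles and rims, then fit the slope for your colleagues.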